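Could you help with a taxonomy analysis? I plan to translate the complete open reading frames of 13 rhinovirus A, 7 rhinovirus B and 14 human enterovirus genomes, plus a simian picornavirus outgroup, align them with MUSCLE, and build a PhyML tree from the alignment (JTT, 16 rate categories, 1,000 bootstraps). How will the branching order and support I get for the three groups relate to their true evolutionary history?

You should recover the three groups with strong support, probably with rhinovirus B joining the enteroviruses. That branching order will be a genome-wide average, however, and even a high bootstrap value won't establish it as the true history.

Would different regions really disagree? For group membership, hardly, because the groups are well separated. Their order, though, rests on one short, deep branch, rooted by a single distant outgroup. Capsid and nonstructural proteins evolve under very different constraints, and picornaviruses recombine, so individual proteins can readily favour different pairings. Your 16 rate categories accommodate differences in speed but still force one topology on roughly 2,200 positions. Bootstrapping resamples that same mixture, so a modest majority signal can earn high support while the conflict stays hidden.

Build separate trees for P1, P2, P3 and the larger proteins, run a sliding-window bootscan, and compare the three possible arrangements with an AU test. Try additional outgroups too, since conflict can reflect rooting artefacts as well as ancient recombination. Report which regions support each order.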